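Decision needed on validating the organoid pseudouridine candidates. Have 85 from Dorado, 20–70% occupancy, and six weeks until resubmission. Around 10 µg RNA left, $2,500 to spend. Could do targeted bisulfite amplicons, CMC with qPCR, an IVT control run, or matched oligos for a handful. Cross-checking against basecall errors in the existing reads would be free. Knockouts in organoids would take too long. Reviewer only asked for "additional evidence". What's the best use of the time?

Go with targeted bisulfite amplicons. They give chemically independent, roughly quantitative evidence, and 20 to 70% occupancy should be readily detectable.

1. This week, choose about 20 sites spanning your occupancy range, including those the paper depends on. Favour well-expressed transcripts, avoid U runs where deletions are ambiguous, and exclude SNPs. Check published BID-seq and PRAISE sites for free support.
2. In week two, pilot the BID-seq conditions on spare cell line RNA, using known rRNA sites as positives. Use SuperScript IV and amplicons of about 80 to 120 bases, since treatment fragments RNA.
3. In weeks three and four, run treated and untreated organoid RNA in duplicate at about 1 µg each, keeping the rest back. Pool for outsourced Illumina sequencing, aiming for at least 1,000 reads per amplicon. This should fit your budget, but confirm price and turnaround now.
4. Set the pass criterion beforehand, such as at least 5% deletions with under 1% untreated, and report every site tested.

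If the pilot fails, switch to the IVT run, which screens all adequately covered candidates for sequence-driven false positives. CMC with qPCR is fiddly and low throughput, while oligos mainly calibrate the caller. Basecall errors come from the same signal Dorado used, so I wouldn't present them as validation. Nor would I drop candidates that lack them, since on RNA004 real pseudouridines often give few U-to-C miscalls. This varies with sequence context and between labs, so check it at known sites in your reads.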